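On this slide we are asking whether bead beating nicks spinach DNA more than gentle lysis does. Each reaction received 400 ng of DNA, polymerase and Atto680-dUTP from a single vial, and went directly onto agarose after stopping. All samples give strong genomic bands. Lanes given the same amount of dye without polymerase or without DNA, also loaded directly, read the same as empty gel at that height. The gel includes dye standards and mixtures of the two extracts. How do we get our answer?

You may remember that direct loading can mislead us. It does so when the nucleotide stock contains fluorescent impurities that move with genomic DNA, as expected for CF680R-dUTP and for certain lots of Atto680-dUTP. Then we need a P30 spin column before the gel.

But look at the two lanes with an ingredient left out. They got the full dose from the same vial, nobody purified them, and they show nothing at the genomic position. Comigrating impurities would have appeared in both, and dye clinging to DNA would have appeared in the one without enzyme. We can use this gel as it stands.

First, draw equal boxes around the genomic bands, make sure none is saturated, and record their intensities.

Second, plot the intensities of the standards against their known amounts of dye, and take the slope.

Third, establish how much DNA is in each band, for instance by staining afterward and comparing with known masses.

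Fourth, subtract the no-polymerase reading from each sample, and divide by the product of the slope and the micrograms in the band. That gives you dye per microgram. Here the subtraction removes only ordinary gel background.

Fifth, check the mixtures. With total DNA held constant, the signal should follow a straight line as the share of bead-beaten DNA changes. If it bends, find conditions that give a linear response before quoting a number.

Sixth, divide the bead-beating value by the gentle-lysis value, and use independent extractions to judge the uncertainty. Call the result relative nick labeling. Polymerase can put in several dyes at one nick, so counting nicks would take a reference DNA of known nick density.

That ratio is our answer, and there is no reason to repeat these reactions with columns. When a new dye lot arrives, run those two control lanes again.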